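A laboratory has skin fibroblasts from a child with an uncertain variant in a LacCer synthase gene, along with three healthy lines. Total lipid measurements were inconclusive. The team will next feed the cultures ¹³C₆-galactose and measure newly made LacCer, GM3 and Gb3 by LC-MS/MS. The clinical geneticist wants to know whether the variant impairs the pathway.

That judgment rests on how labeled signal forms. Before much turnover occurs,

labeled amount ≈ synthesis rate × time × probability that a new molecule carries label.

Removing glucose aims to raise the probability and assumes that the rate holds. But fibroblasts burn galactose poorly and use glucose for energy and lipid building blocks, so the rate could fall further than the probability rises. This explanation is untested, but labeling is reportedly much weaker in both low-glucose and glucose-free DMEM. Therefore, use 25 mM glucose with 2.5 mM tracer and no starvation. Since the evidence is only qualitative, pilot any reduction first.

Next, labeled UDP-galactose epimerizes to UDP-glucose, so both LacCer hexoses can be heavy. For n labeled hexoses in a singly charged ion,

m/z = unlabeled m/z + 6.02 × n.

Expect M+12 to make up over two thirds of labeled LacCer and GM3, even in high glucose.

Finally, LacCer is consumed downstream, giving

labeled output = LacCer(M+6, M+12) + GM3(M+6, M+12) + Gb3(M+6, M+12, M+18).

Compare this sum per milligram of protein against all three controls at matched times. Without precursor enrichment, it measures relative incorporation.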